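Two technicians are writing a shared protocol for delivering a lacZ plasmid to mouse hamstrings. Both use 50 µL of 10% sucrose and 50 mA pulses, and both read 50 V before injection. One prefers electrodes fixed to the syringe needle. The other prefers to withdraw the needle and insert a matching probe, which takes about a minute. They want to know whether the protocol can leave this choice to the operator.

The answer follows from how conductance changes between injection and pulse. Let G₀ be baseline conductance, d the fraction initially removed by sucrose, and r the fraction of that loss since recovered. Then G = G₀[1 − d(1 − r)]. A current source produces V = I/G, so for matching geometry,

relative field ≈ 1/[1 − d(1 − r)].

Take d as a little under one half. Immediately after injection, r is zero and the field is nearly doubled. After a minute, r is around 0.4, leaving a field only about a third above baseline. By five minutes, r reaches one or possibly more, and the benefit has ended. Equal currents and volumes therefore do not ensure equal treatment, and swapping probes could forfeit around half the expression.

The protocol should specify needle-mounted electrodes, a stimulator already armed to allow 100 V, and pulses delivered in the center of the bolus as soon as injection finishes. Both technicians should record elapsed time and I/V. The recovery values are only rough guides, which they can verify by measuring conductance and reporter activity in different muscles at zero, one and five minutes.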